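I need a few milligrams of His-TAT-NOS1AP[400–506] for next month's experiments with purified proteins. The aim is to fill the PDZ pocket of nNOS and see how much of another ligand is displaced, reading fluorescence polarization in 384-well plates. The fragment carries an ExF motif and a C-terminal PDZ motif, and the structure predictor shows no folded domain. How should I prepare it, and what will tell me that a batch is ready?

With no domain to unfold, guanidine is tempting. But my experiment depends on the weaker, C-terminal motif, and a denaturing preparation of this fragment competes for the pocket about thirtyfold more weakly than native material. Lost local structure is probably responsible, although the difference belongs to the protocol as a whole. I should therefore copy a working native protocol, lysozyme lysis and buffers included, before changing any part of it.

Could a pulldown serve as my release test? No, since overall binding without washes drops only about threefold, and I could easily pass a bad batch.

I need to measure the pocket itself. First I will determine the dissociation constant of my fluorescent PDZ probe with the current nNOS batch. Then I will titrate fragment into 1 µM probe and 4 µM His-nNOS[1–155], and use that constant to fit the competition constant, Kc. Native material should give around 1 µM. I will freeze reference aliquots and accept later batches when their competition curves match that reference in the same assay.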